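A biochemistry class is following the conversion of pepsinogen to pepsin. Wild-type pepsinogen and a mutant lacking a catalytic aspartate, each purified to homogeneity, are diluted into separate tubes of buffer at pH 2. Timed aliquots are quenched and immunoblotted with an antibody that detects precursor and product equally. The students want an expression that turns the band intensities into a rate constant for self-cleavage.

A hasty calculation would overstate self-cleavage if other proteases were also cutting the precursor. That can happen inside cells, where an active-site mutant keeps its cleavage sites and may look much like the wild type.

Let L be full-length signal and P be product signal. Suppose that self-cleavage has the first-order rate constant s, a reasonable approximation for dilute pepsinogen at this pH, and that other enzymes contribute a constant c. Then dL/dt = −(s + c)L. With no synthesis or product loss, the cleaved fraction is f = P / (P + L) = 1 − exp[−(s + c)t]. The mutation removes only s, leaving f = 1 − exp(−ct).

Here, each tube holds a single purified protein in buffer, so no other enzyme is present and c is zero. The usual prediction holds: the mutant stays intact, and all wild-type conversion reflects its own activity.

It follows that −ln(1 − f) = st. Calculate f from unsaturated bands at each time, plot −ln(1 − f) against time, and report the initial slope as the self-cleavage rate constant.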